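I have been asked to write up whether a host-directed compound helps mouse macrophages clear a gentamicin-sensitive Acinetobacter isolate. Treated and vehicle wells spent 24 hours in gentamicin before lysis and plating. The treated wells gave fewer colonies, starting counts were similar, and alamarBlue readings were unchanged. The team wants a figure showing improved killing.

I can't claim killing yet. The compound might send live bacteria out into the gentamicin without moving alamarBlue. I'll wash both groups twice at several times, allow two antibiotic-free hours, then plate all the medium (S) and the matching lysate (L). If treatment raises S/(S+L), exit could explain some of the drop.

First I need timed colony counts from macrophage-free supernatant, since optical density could hide early doublings. If numbers increase within two hours, I'll try twenty minutes, confirming that counts stay flat and release remains detectable.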